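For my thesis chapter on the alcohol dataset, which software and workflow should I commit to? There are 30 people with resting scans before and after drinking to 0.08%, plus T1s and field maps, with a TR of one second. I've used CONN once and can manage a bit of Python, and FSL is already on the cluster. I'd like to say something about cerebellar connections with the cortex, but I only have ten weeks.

Use fMRIPrep with your field maps, then Nilearn. Skip surface reconstruction, and check cerebellar coverage first, since the lower lobules often get clipped.

Regress 24 motion parameters plus white matter and CSF signals, filter at 0.01 to 0.1 Hz, and censor displacement above about 0.3 mm. Correlate the Buckner seven-network cerebellar regions with their Yeo cortical partners, unsmoothed to limit occipital contamination. Run paired tests on Fisher z values with FDR correction. Alcohol affects movement and blood flow, so also check results with motion as a covariate and with global signal regression. Leftover artefacts can mimic increased connectivity, so repeat with ICA denoising (FSL's MELODIC and FIX, checking labels in both states). Report both versions, since ICA can also remove neural signal.

Allow two weeks for preprocessing, four for analysis and four for writing. If fMRIPrep isn't running on the cluster after one week, switch to CONN's field map pipeline with the same atlases.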